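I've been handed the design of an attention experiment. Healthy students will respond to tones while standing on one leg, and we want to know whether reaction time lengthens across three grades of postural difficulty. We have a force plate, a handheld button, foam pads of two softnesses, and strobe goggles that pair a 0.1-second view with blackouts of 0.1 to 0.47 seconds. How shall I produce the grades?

The goggles look convenient, but their selector sets an amount and a rhythm together. Whenever two properties travel on one dial, a bigger number guarantees no bigger effect, since one may undo the other.

Across our range, the hidden share of time grows from 50% to 82.5% as flicker slows from 5 Hz to 1.75 Hz. Three levels could give me essentially one postural challenge three times. Unchanged reaction times would then seem to show that harder balancing costs no attention.

So I won't treat strobe level as a dose. On a firm surface, healthy adults sway about half as fast again at 50% occlusion, and more occlusion adds little. Why is unsettled, but I can design around it. I'll use the bare plate, firmer foam and softer foam, with normal vision throughout, because softness does increase sway in steps. I'll counterbalance the surfaces and run a pilot to confirm that center-of-pressure velocity rises at each step while people are responding to tones. Only then will I label the grades.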